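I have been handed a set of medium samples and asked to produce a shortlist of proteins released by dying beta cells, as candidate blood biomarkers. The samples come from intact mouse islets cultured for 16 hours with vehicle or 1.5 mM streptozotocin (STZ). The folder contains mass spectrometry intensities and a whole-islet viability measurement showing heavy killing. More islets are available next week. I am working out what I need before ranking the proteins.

Ordinarily I would credit everything released to beta cells, since STZ enters through GLUT2. But selectivity is narrow: around 1 mM should spare other cells, whereas 1.5 mM kills almost everything. My shortlist could represent any islet cell. Those doses are thinly supported, so I will titrate 0.5, 1.0 and 1.5 mM, counting marker-stained live and dead cells, shed ones included. For each type, I will divide its live percentage of all cells by vehicle's, then recollect medium where only beta survival falls. Cytokines, which kill both populations, offer no shortcut.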